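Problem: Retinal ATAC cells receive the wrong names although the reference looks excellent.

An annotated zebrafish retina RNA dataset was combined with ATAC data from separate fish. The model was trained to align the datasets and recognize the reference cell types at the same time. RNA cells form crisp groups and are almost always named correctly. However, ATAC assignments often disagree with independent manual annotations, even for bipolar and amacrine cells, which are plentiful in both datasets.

Such data come from measuring transcripts in one set of cells and open chromatin in another, so the model must infer how they correspond. A label loss rewards separation of the RNA cells alone. It may pull the space toward distinctions that chromatin does not follow, although this explanation is untested. Adding that loss usually brings no benefit, and GLUE tends to get worse even on shared types.

Remedy:

1. In total loss = original loss + λ × RNA cross-entropy, set λ to zero and retrain on counts. Try this before anything else.
2. For both versions, label ATAC cells from their 30 nearest RNA neighbors, using the same set of seeds.
3. Calculate recall for each shared type against the manual ATAC annotations, and average it. Disregard how crisp the RNA plot looks.
4. Restore supervision only if a weight chosen on some fish wins on others by more than the spread between runs. Certain methods, including scDML, can benefit.

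If errors persist, correlate each type's expression with its ATAC gene activity over 2,000 variable genes. Weak agreement tends to accompany low recall.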